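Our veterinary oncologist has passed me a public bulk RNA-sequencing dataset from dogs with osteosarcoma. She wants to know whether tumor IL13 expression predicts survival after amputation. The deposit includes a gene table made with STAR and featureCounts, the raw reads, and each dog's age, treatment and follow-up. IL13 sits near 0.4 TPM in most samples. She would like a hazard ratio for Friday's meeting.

A value this low rests on few reads, so decisions about which reads belong to the gene may move a dog's rank as much as biology does. One table cannot show me that, and another pseudocount would leave the ranks untouched.

I'll declare the deposited table primary now, before opening the outcomes, and requantify the reads with Salmon. For dogs present in both, I need Spearman and Pearson correlations and the share staying on the same side of the median, remembering that chance gives half.

Then I'll log each version once, subtract its mean and divide by its SD within those dogs. Each goes into a Cox model with exactly the same animals, covariates and strata. She gets both hazard ratios per SD, their intervals, the agreement figures and the pipeline versions. If the conclusions diverge, my primary estimate stands, labeled processing-sensitive.

In human tumors, correlations can fall to roughly 0.4, but that evidence is narrow and may not carry over to dogs. My own comparison will show whether it matters here, though it won't identify the more accurate pipeline.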